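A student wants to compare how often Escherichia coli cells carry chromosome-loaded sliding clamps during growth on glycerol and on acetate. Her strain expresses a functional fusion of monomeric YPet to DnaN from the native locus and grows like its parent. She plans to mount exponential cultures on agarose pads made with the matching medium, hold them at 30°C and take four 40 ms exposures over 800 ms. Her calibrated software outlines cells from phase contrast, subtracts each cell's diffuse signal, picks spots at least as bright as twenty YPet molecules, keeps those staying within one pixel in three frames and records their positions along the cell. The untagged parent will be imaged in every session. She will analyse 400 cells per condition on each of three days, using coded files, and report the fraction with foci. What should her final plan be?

A loaded clamp becomes visible because it stays put while free DnaN diffuses into a blur. Clamps also linger on newly made DNA, so active forks normally accumulate tens of them. Twenty YPet molecules correspond to about ten dimeric clamps, which should put ordinary replication foci above the threshold. Isolated clamps at repair sites, and forks just starting or finishing, may be missed, but that is a modest limit on a result reported as the fraction of cells with foci.

The persistence rule seems equally safe. Chromosomal sites usually move less than a typical pixel in 800 ms, whereas a chance cluster of free molecules is very unlikely to recur in three frames. Four short exposures should cause little bleaching at ordinary illumination, and allowing one missed frame gives some tolerance. Separated sister forks would each be dimmer than a combined pair, but either one is enough to score the cell.

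A bias between media would matter more. Cell size and free DnaN concentration may differ on acetate and glycerol, but the diffuse signal is subtracted cell by cell, and the untagged parent will expose spots caused by autofluorescence. Matching pads held at 30°C make a nutritional shift during mounting unlikely. Aggregation or impaired replication from the tag is also improbable with a monomeric, functional fusion at the native locus and normal growth. Both media should support growth slow enough to leave some cells between rounds of replication, so the fraction has room to differ.

With 400 cells, sampling error is at most about 2.5 percentage points per condition per day, and the three days will show the biological variation. She should go ahead as planned, analysing the coded files and reporting the fraction with foci in each medium, with days as the replicates.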